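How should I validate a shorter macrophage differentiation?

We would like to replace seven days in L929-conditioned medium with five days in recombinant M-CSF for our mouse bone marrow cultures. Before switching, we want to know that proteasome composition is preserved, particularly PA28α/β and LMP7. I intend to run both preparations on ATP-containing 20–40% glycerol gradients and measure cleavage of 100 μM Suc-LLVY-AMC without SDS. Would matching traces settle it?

No, the traces could match even if PA28 were gone. It stimulates purified cores strongly, but under your conditions, macrophages that have never had PA28α/β give nearly normal cleavage.

LMP7 is unreliable for a different reason. Deleting it reduces cleavage on such gradients while cores, PA28, 19S and PA28-capped complexes stay at similar levels. However, the outcome isn't consistent between labs. Activity can be unchanged in whole macrophage lysates on an LDLR-deficient background and much higher in purified knockout 20S, for reasons nobody has resolved.

Here is how I would validate the switch:

1. Grow cells by both protocols. Alongside them, grow wild-type, PA28α/β-knockout and LMP7-knockout controls by your established protocol.
2. Blot everything for PA28 and LMP7, with a loading control. This step matters most, since it directly shows whether either protein has declined.
3. Put the blot-confirmed controls through your exact gradient and assay, loading equal protein. Repeat with independent cultures so that you can distinguish a knockout effect from ordinary variation.
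4. Check assembly, which lysate blots cannot show. Start with native gels probed for α4 to mark cores, Rpt6 to mark 19S, and PA28β. A working gel separates free PA28 from PA28 migrating with α4. Expect 19S-20S-PA28 hybrids to sit close to 19S-20S particles, and disregard PA28β bands that persist in the PA28 knockout.
5. Judge the activity assay separately for each protein. Where the knockout overlaps wild type, depend on the blot. Where it runs reproducibly higher or lower, you can screen future batches by activity and then confirm by blot.

Adopt the five-day protocol if PA28 and LMP7 levels and the native gel patterns match those from the seven-day protocol.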